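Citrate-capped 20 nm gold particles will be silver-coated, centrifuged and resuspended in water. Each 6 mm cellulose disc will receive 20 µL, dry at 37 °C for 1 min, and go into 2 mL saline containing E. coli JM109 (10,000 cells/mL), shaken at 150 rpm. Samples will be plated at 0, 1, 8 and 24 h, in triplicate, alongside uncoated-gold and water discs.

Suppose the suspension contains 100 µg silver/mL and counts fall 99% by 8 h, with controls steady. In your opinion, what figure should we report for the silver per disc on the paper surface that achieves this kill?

Let's start with what we pipette: 20 µL at 100 µg/mL is 2 µg of silver per disc. Calling that the surface loading responsible for the kill assumes that it stays on the paper.

Shaking a specimen in a bacterial suspension is a test of surface activity when the material has a bound, non-leaching agent, such as a textile with a cured antimicrobial finish. Does our disc have that property? We have no binder, linker or wash step, and citrate-stabilised particles and cellulose are both negatively charged. One minute at 37 °C also won't evaporate 20 µL, so we are dropping a wet disc, with much of its silver still suspended in the pores, into a hundred times that volume and shaking it. Salt may aggregate some particles and trap them among the fibres, but we would need nearly complete retention for 2 µg to be right. Substantial loss is much more likely.

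Could the escaped silver explain the kill? Full release would give about 1 µg/mL. Chloride will limit free silver ions, but soluble silver chloride complexes remain available, and we have only 20,000 cells with no broth protein to bind the silver. Even a fraction of that dose could plausibly kill 99% in eight hours. Our gold and water discs show that silver is needed, but say nothing about where it acts.

So we can't report a surface figure from this experiment. We should write "2 µg silver applied per disc, equivalent to at most about 1 µg/mL in the assay", and expect that released silver did much or most of the killing. For a surface claim, we should dry the discs fully, rinse them, and measure silver in digested discs and in the saline by ICP, before and after incubation. We should also test saline in which a disc has been shaken and then removed. If that liquid kills comparably, we have a silver-releasing disc.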